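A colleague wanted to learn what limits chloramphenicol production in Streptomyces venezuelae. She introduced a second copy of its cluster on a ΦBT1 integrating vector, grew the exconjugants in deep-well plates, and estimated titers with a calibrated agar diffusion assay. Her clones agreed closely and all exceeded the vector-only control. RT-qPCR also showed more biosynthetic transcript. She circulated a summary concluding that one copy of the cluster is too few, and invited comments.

Most of us would start as she did, with a vector control and transcript measurements. However, her added cluster also occupies a different part of the chromosome. A favorable location could raise transcription too, and clones sharing that location would naturally agree.

What she lacks is a strain with the cluster moved but not duplicated. She should delete the native region corresponding to her insert, confirm the loss of chloramphenicol, and put the same construct into the ΦBT1 site. Once single-copy integration is verified, several independent clones should be grown and assayed together with her earlier strains.

Their excess over the vector control measures relocation, and their shortfall from the two-copy clones measures what the native copy adds. With no excess, her dosage conclusion is supported. With no shortfall, one well-placed copy is enough, although precursors may be limiting both strains.

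Both outcomes are plausible. Reports on native producers are few and point in different directions, so she must test her own background. Meanwhile, her summary should attribute the increase to copy number, location or both.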